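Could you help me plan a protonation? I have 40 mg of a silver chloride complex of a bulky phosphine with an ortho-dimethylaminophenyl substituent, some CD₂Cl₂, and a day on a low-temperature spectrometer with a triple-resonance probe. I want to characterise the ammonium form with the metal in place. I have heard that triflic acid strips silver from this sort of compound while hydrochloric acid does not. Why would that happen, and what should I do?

The acids put the proton in different places. In at least one complex like yours, triflic acid protonates phosphorus and displaces silver, however carefully you precool it, while cold HCl protonates nitrogen and spares the Ag–P bond.

The reason for that difference is unsettled. Most likely the extra chloride binds silver to give a zwitterion, which fits the NMR shifts better than a simple cation does. But HCl is also milder and comes with dioxane or water, and that could be the main cause. I would proceed as follows.

1. Dissolve 10 mg in CD₂Cl₂, cool it in dry ice/ethanol, and record reference spectra at −70 °C.

2. Add 1 equiv of 4 M HCl in dioxane while the tube is cold. A little concentrated aqueous HCl gives the same species and is said to be slightly cleaner. Some starting complex may remain.

3. Record ¹H and proton-decoupled ³¹P spectra at −70 °C. The decoupling matters because P–H splitting can pass for silver splitting.

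4. If the new phosphorus signal is shapeless, go to −60 °C and then −50 °C to resolve a broad doublet. Stop there, since the product reportedly breaks down slowly when warmer.

5. Look for an N–H resonance alongside the new silver-split signal. A ³¹P singlet with a proton doublet of about 500 Hz means silver has gone, and you should abandon the recipe for this ligand.

6. Confirm with ¹H–¹⁵N HSQC, then observe ³¹P while decoupling ¹⁰⁹Ag at 650, 800, 900 and 1000 ppm relative to aqueous AgNO₃. Only the ¹⁰⁹Ag half of the signal responds. In the known case, the effect peaks near 900 ppm for the product and 650 ppm for the neutral complex. Neither experiment counts chlorides.

Skip electrospray of this mixture, which is reported to show only protonated ligand. Spend the morning on one HCl tube, and give the afternoon to step 6 if it passes step 5.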